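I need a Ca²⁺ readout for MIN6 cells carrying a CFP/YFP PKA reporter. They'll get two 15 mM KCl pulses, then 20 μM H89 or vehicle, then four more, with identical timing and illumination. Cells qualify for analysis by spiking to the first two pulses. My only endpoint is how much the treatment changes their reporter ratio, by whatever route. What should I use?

Rundown over six pulses is the obvious concern, but your time-matched vehicle group accounts for it. You also have a drug that may shrink a signal until the sensor loses it, which invites mistaking small for absent. Under H89, RCaMP can go flat in these cells while the tighter-binding YC-Nano50 still sees spikes, probably because of that affinity difference.

This may well happen during your last four pulses, but it misleads only if a conclusion rests on those Ca²⁺ traces. Your cells qualify before the drug arrives, and your endpoint comes from the reporter.

Go ahead with co-expressed RCaMP alone. Select cells showing a clear, reversible red rise at both opening pulses, and compare their reporter changes between H89 and vehicle.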